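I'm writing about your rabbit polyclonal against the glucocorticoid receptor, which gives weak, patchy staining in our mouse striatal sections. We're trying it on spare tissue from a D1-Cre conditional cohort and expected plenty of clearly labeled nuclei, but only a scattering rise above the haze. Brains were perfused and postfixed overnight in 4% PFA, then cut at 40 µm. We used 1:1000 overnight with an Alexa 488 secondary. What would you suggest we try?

I would try antigen retrieval first, with a Cre-negative littermate stained alongside. Overnight fixation can mask nuclear epitopes, so heat free-floating sections in 10 mM sodium citrate, pH 6, at 80°C for 30 minutes, then cool and wash.

If your sections are Cre-positive and the receptor is the floxed gene, the scattering could be real. GENSAT Drd1-Cre can cause loss in most accumbens shell D2 neurons as well as D1 neurons, though this may not hold for your allele or region. If the littermate stains well, check the knockout by co-labeling Drd1, Drd2 and the floxed exon by in situ hybridization in both genotypes.

If both stain weakly, suspect poor penetration or too little antibody. Block for an hour in 5% normal serum with 0.3% Triton X-100, keep the Triton in the antibody solutions, and compare 1:250, 1:500 and 1:1000 for 48 to 72 hours at 4°C, with and without retrieval. Labeling confined to the surfaces of a confocal stack points to penetration. Hippocampal CA1 in the littermate makes a good positive control.

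For the haze, include a section without primary. If it persists, switch to a cross-adsorbed Alexa 647 secondary, since fixed brain autofluoresces in green. If it disappears, lengthen the washes and use the most dilute primary that labels nuclei. Some diffuse signal may be real, as the receptor is more cytoplasmic when corticosterone is low.

If CA1 stays weak, try tissue postfixed for two to four hours, and send us the lot number and images so we can investigate the antibody.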